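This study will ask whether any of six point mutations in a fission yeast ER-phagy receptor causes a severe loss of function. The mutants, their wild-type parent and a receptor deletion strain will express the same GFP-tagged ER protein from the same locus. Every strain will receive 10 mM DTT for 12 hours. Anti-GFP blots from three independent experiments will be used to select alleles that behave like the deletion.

GFP cleavage will be the primary outcome. This readout becomes unsafe when DTT is ranked against nitrogen starvation, because free GFP depends on both delivery and proteolysis, and the two treatments need not affect those steps equally. Our comparisons are all between genotypes given one dose of one treatment for one duration. Whether DTT acts on vacuolar proteases or on autophagosome fusion, there is no difference in treatment to confound them. Cleavage detects severe ER-phagy defects in DTT-treated fission yeast, which is the question here.

The analysis will proceed as follows.

1. Each experiment will include all eight strains, grown to mid-log phase and treated together. Equal amounts of cells will be harvested at 12 hours.

2. Extracts from one experiment will be run on one gel, transferred and probed for GFP. The free and full-length bands will be measured within the linear range of the detector, with local background subtracted.

3. The cleaved fraction for each lane will be calculated as free GFP divided by the sum of free GFP and full-length fusion.

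4. Each mutant will be placed on a scale set by the controls on its own blot. Relative activity will equal (mutant fraction − deletion fraction) / (wild-type fraction − deletion fraction). A value of one corresponds to wild type, and zero corresponds to the deletion.

5. The independent culture will be the unit of replication. We will plot all three values for each allele with their mean and show a representative blot.

6. For this study, a severe defect will be defined in advance as a mean relative activity below 0.25. Other alleles will be reported as not meeting that definition.

Alleles below the threshold will be classified as severely defective from the cleavage data and taken forward to the binding experiments.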